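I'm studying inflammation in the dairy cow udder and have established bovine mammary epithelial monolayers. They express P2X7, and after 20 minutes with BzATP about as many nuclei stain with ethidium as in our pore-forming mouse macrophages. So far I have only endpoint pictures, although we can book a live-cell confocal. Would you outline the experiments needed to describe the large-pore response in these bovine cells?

Two cultures can have the same fraction of ethidium-positive cells while differing in what else they let in. The canonical pore passes cations up to roughly 900 Da, but ethidium can also enter where permeability is more restricted. Your deciding experiment is therefore to add a larger dye and follow entry over time.

1. Set up parallel wells with ethidium bromide (394 Da as the salt) or TO-PRO-3 (671 Da as the salt). Give both cell types vehicle, BzATP, or BzATP plus a selective antagonist.
2. Show that BzATP triggers a calcium rise that depends on extracellular calcium and is reduced by the antagonist in your bovine cells.
3. Record every few seconds for at least 20 minutes at 37°C with stable pH. Use 543 nm excitation and collection near 605 nm for ethidium, and 633 and 661 nm for TO-PRO-3.
4. Define positivity for each dye as exceeding the vehicle mean plus three standard deviations. Leave out shedding cells, which may stain anyway. Compare positive fractions and times to first uptake, since your endpoint pictures could conceal a lag.
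5. Watch for blebbing, then measure caspase-3 activation and viability at about 20 hours.

Antagonist-sensitive entry of both dyes supports the canonical pore. If the macrophages admit both and your cells admit only ethidium, describe ethidium permeability with no detectable large pore under those conditions. Try longer or stronger stimulation in case entry is merely slow. If the macrophages also exclude TO-PRO-3, fix the assay first.

Should the dyes disagree, seek truncated receptors with splice-junction PCR and an antibody that does not need the C-terminus. Repeat in differentiated cultures too, as permeability may change.

The evidence for this dye mismatch is narrow, and its connection to truncation is only correlational, so let your own wells decide. The assay will not identify ethidium's route, and the dyes' different charges prevent you from assigning an exact size cutoff.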